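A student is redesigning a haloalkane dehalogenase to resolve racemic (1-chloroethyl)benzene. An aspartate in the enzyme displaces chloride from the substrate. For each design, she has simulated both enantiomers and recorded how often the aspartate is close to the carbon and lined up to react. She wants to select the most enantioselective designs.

**Why might her tallies mislead?**

The attacked carbon bears a phenyl group. Its crowding and orbital overlap change as the bond forms, which classical simulations miss however long they run.

**What should she calculate instead?**

She should optimize each enantiomer's displacement transition state by density functional theory in a pocket model of 300–350 atoms, favoring designs where the unwanted one lies well above the wanted one.

**When can she trust that ranking?**

Support from other enzymes is limited, so she should first reproduce the preferences of known variants that favor opposite enantiomers.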